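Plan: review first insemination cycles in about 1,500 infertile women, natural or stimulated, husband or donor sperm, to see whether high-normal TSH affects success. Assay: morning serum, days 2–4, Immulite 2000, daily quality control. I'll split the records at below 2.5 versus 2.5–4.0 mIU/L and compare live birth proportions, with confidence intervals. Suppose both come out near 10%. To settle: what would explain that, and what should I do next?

Equal proportions could mean that TSH matters little in this range, or that something else about the groups hides a disadvantage. The main candidate is how they were managed. If women above 2.5 were often given levothyroxine, their recorded TSH would no longer describe their exposure. They might also differ in age, stimulation or donor sperm use. However, hiding a fall from 10% to 7% takes a substantial imbalance. Even if stimulation doubled success, the higher group would need very roughly 50 percentage points more stimulated cycles. That is unlikely, and routine thyroxine treatment would be evident in the prescriptions.

Assay bias does not strictly cancel either, because a fixed cutoff turns a shared offset into reassignment between groups. But an offset of 5–10% moves only women near the boundary, and morning sampling on days 2–4 with one controlled analyzer limits timing and stimulation effects. Ordinary variation within each woman will blur the split and weaken a modest association, but should not erase a large one.

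Precision is the more practical limit. If roughly 350 women fall in the higher group and 1,150 in the lower, the 95% interval on the difference will be about ±3.6 percentage points. That argues against a halving of live births, while leaving room for a loss of two or three points.

The likeliest explanation is that high-normal TSH has little or no effect on first-cycle live birth, and 10% is an ordinary rate for insemination. Next, check levothyroxine use, then report the difference and its interval, both crude and adjusted for age, BMI, diagnosis, stimulation and sperm source. Examine TSH as a continuous variable too, and include thyroid antibodies if recorded. If the result holds, your data give no reason to adopt 2.5 as a threshold before insemination.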